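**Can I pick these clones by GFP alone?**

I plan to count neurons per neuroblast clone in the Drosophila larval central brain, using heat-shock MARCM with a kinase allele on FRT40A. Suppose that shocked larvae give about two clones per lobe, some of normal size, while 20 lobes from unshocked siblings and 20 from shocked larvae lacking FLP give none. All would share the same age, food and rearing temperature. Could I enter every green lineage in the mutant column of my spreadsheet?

**Best answer**

Yes. Your two empty control groups are what make this reasonable.

GFP can mislead in the larval central brain because neuroblasts commonly stop expressing an intact tub-GAL80 without recombining. They stay green as they divide and produce green daughters, so a heterozygous lineage passes for a mutant clone. In a cross that does this, you would use one GAL4 and two tub-GAL80 copies to lower the background, and confirm the genotype of normal-sized clones independently of GAL4.

Such lineages need no FLP, however, so they would have turned up in your controls. Blank unshocked siblings show that both spontaneous labeling and leaky recombination are negligible. Blank shocked larvae without FLP show that the heat treatment itself isn't bringing on GFP. Some stocks give very little background, and on those counts yours would be one of them, under the very conditions you intend to use.

Keep the cross and the rearing as they are, score the green lineages as mutant, and count the neurons in all of them, including those of normal size.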